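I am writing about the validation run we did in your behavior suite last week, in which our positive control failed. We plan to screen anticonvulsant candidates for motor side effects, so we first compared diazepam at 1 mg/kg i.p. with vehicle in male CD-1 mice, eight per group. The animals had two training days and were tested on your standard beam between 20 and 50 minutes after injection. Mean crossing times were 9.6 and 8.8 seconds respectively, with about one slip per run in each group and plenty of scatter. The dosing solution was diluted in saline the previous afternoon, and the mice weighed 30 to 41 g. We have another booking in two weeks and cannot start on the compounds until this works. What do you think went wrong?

Most likely the dose was too low. Diazepam at 1 mg/kg is mainly anxiolytic in mice, so pilot vehicle, 2 and 4 mg/kg in three or four animals each.

The solution may also have underdelivered, because diazepam can precipitate in saline and sorb to some plastics. Prepare it fresh in glass with a suitable cosolvent, matched in controls. Adding a fresh 1 mg/kg group would separate formulation from dose.

Your testing window probably added scatter, so stagger injections and test each mouse at 20 minutes. Train to a stable baseline and make hindfoot slips your primary measure, since reduced anxiety can speed crossing. Also mark each run as walked, crawled or failed, as impaired mice sometimes crawl at walking speed. This varies between labs and models, so compare crawled and walked times in your pilot.

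If visibly unsteady mice still cross cleanly, use a narrower or round beam. Failing that, switch to the rotarod, the standard motor screen for anticonvulsants.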